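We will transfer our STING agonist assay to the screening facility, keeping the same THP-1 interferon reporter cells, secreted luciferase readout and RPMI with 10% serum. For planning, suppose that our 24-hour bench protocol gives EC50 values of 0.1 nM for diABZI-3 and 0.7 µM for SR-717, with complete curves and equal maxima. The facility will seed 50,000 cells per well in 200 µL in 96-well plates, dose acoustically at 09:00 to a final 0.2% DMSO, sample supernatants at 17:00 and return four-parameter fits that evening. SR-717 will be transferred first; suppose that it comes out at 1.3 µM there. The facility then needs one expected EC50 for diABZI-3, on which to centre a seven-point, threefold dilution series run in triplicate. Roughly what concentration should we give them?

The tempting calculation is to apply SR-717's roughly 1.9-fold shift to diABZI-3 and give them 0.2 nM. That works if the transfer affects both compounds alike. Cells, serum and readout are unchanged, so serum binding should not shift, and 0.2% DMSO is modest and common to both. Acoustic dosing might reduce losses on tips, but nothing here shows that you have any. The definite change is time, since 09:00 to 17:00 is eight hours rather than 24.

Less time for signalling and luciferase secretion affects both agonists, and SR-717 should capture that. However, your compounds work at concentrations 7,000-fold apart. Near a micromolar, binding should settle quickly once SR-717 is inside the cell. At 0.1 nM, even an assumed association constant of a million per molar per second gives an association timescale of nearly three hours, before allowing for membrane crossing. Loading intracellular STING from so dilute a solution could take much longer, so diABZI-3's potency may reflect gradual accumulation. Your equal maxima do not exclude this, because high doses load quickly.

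Is the 7,000-fold gap then a property of the two compounds, or only of the 24-hour reading? You have SR-717 at both times and diABZI-3 at just one. Filling in the fourth value requires either a constant ratio, which is now doubtful, or a rule linking potency to exposure, which you have not measured. Gradual accumulation would make the gap narrower at eight hours, but these numbers cannot say whether slightly or enormously.

The limited experimental evidence on this pair indicates that the change is enormous, and no calculation from your figures would have shown it. In THP-1 reporter cells read at eight hours, diABZI-3 is only about a hundred times more potent than SR-717, with the rest of its advantage appearing later. Why it is so slow remains unproven, so I would not extend this to other agonists.

Dividing the facility's 1.3 µM by roughly a hundred puts diABZI-3 on the order of 10 nM. Seven threefold points around that span about 0.4 to 270 nM, leaving room for a severalfold error. Sampling your next bench plate at eight hours as well, with doses extended to a few hundred nanomolar, would confirm that this window holds the whole curve.

Give them 10 nM as the expected eight-hour EC50.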